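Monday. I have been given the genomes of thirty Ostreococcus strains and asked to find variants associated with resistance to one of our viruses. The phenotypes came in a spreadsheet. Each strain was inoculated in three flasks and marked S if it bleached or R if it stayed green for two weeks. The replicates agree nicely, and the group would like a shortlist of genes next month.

My shortlist can only be as good as that R column, and all R means so far is that a flask stayed green. Some of those strains might be cleared by the same virus in soft agarose. Among less susceptible hosts, flasks could overlook something like half of the plate positives, which would badly mix my comparison groups. Agreement among flasks cannot reassure me, because they all share one format.

So the bench work comes first. I will split a growing starter of each strain between liquid and a 0.15% agarose lawn, with one lysate and identical light and temperature. The S strains go in too, since lysis occasionally appears only in liquid. I will read duplicate 3 µl spots after a week and follow fluorescence against controls for fifteen days. Mismatches get a dilution series, because separate plaques would show that the virus really propagates.

Then I will run the association twice, once per format. Strains that repeatedly disagree get labelled assay-dependent, and double negatives become "no detected lysis".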